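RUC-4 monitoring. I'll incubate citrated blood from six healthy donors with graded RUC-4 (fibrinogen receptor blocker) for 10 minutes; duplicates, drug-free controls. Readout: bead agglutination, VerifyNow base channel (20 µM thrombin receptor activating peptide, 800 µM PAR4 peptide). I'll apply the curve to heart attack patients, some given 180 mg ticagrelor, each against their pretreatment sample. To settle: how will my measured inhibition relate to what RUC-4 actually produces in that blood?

The signal depends on activated αIIbβ3 binding fibrinogen-coated beads, which is the step RUC-4 blocks. Ticagrelor could also lower it by removing amplification from released ADP, and a pretreatment sample would not correct for ticagrelor absorbed afterwards. However, that amplification matters most with weak stimulation. Strong, simultaneous activation of PAR1 and PAR4 largely bypasses it over this short assay, which is why the base channel serves as the reference in P2Y12 testing. Any residual effect should be small beside therapeutic receptor blockade, mattering mainly when RUC-4 has almost worn off.

Citrate also deserves thought, because RUC-4 competes with the receptor's magnesium ion and chelation can increase its potency. Provided patient samples are also citrated and similarly timed, this effect is shared with the donor curve and does not distort the comparison. It does mean that the fitted IC50 belongs to these assay conditions, and translating it to circulating blood would require a comparison with a non-chelating anticoagulant such as PPACK.

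Measured inhibition should therefore track the inhibition RUC-4 produces in the sampled blood reasonably closely, with or without ticagrelor. The donor curve can be applied as planned, using each patient's percentage fall from the pretreatment base value.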